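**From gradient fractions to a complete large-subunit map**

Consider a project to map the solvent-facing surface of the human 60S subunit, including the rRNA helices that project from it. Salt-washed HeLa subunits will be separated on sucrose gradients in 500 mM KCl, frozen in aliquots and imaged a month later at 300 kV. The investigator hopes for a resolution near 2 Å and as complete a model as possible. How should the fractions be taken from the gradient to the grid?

The customary move is to remove as much sucrose as possible, because it reduces contrast. For frozen large subunits, this has a cost. With little sucrose they can aggregate and lose peripheral rRNA order, and continuous carbon does not reliably prevent it. The core may still refine to about 2 Å, so the missing surface is easily mistaken for natural flexibility.

The important choice is to retain about 12% sucrose in the stock and 1.2% on the grid.

1. Add one volume of fractions to five volumes of 20 mM HEPES pH 7.5, 10 mM KCl, 2 mM MgCl₂, 2 mM DTT and 8.56% sucrose. The mixture contains about 12% sucrose.
2. Concentrate it in a 10 kDa centrifugal filter and snap-freeze aliquots.
3. On the day of plunging, bring the sample to 200 nM subunits and 1.2% sucrose. A suitable diluent is 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT.
4. Place 4 µL on a glow-discharged holey grid coated with 2 nm continuous carbon. Hold it for 40 seconds at 4 °C and 85% humidity, blot for 2 seconds and plunge.

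These levels reduce aggregation, make the ice more uniform and improve peripheral order, while still allowing resolution better than 2 Å. The expansion segments and L1 stalk remain weaker than the core.

The evidence is limited and comes from salt-washed HeLa subunits. Sucrose might protect the stock during concentration or freezing, or it might keep particles from the air–water interface. To check its effect on a particular helix, prepare one pool both ways and compare maps from equal particle numbers, filtered to about 6 Å. Since the critical stage has not been identified, keep sucrose present from fraction collection to plunging.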